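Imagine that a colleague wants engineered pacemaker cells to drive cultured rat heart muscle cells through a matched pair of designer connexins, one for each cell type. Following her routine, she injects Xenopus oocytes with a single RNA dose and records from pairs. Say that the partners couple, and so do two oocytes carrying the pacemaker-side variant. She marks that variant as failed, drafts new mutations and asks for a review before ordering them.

She should retest the existing variant in mammalian cells, at and above the expression her pacemaker cells need, before ordering anything. Her verdict assumes that the oocyte result carries over, yet self-coupling in oocytes can be undetectable in a mammalian host.

To do this, she should transfect HEK293FT cells separately with green and far-red versions, from a starting dose of 250 ng DNA. After 16–18 hours, the populations go together onto fibronectin, overconfluent, for 20–24 hours, and she confirms membrane localization. The flow cytometry score is the percentage of labelled cells carrying both colours, with doublets removed. She needs six replicates, and incompatible pairs to mark the background of around 1–3%. Besides self and partner, her panel should cover Cx36, Cx43 and other cardiac connexins such as Cx40 and Cx45.

Every dose in the self-docking series needs wild-type, partner and negative controls. Silent positives send her back to fix trafficking or the assay. Raised self-scores make reduced expression the first thing to try.

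Dual patch clamp follows, on about ten Cx43/Cx45 double-knockout HEK293FT pairs per condition, with Cx36 as a positive control. Partners couple above background only when both cells bear both labels, so she must label and choose pairs the same way in every transfected group. With both cells held at −45 mV, she steps each in turn from −160 to +70 mV for 200 ms while recording the other. Coupling means over 100 pA, averaging both baseline-subtracted junctional currents in the closing 50 ms at +70 mV. One-tailed rank-sum tests, corrected for false discovery rate, compare these currents with untransfected knockouts.

About a fifth of knockout pairs couple regardless and can obscure a faint effect, so she should finish in her co-culture, comparing each variant on both sides with untreated and intended-pair cultures. Persistent mammalian self-coupling at the required level justifies her new mutations. If only the intended pair couples and changes pacing, she should keep the design and work within the expression range she tested.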